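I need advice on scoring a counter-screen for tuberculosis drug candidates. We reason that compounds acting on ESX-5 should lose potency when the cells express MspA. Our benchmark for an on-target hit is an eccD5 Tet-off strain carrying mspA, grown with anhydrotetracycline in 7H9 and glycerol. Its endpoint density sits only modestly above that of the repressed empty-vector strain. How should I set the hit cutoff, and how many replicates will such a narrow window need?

Try widening the window before calculating either. Your benchmark is probably depressed by the zinc and copper in 7H9, each of which can inhibit an eccD5 knockdown carrying MspA. Both have to be omitted, while iron can remain.

1. Prepare assay broth containing, per litre, 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g ammonium sulfate, 0.5 g monosodium glutamate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg CaCl₂ and 0.5 mg biotin. Use 0.5% glycerol and 0.01% tyloxapol, without albumin or Tween. If the signal is low, include 40 mg/L ferric ammonium citrate.

2. Record full curves for porin and vector strains, with and without repression, under identical antibiotic selection.

3. Test each metal individually at its 7H9 level, since the supporting evidence is limited to one strain and no safe threshold is known. A porin-dependent lag without repression is the warning sign. Wild type with MspA is unlikely to show it.

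4. Derive the cutoff and replicate number from the new benchmark's separation and scatter, then test compounds in that same broth.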